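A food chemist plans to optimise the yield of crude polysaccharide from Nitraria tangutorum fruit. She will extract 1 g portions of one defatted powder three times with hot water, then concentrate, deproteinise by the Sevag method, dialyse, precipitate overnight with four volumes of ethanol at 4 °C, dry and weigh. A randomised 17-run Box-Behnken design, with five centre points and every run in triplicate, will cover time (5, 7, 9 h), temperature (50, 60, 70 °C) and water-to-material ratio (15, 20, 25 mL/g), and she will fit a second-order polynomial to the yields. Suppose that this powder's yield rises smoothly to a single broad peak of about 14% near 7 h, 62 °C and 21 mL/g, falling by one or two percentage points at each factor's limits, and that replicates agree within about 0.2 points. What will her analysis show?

Let's put the factors in coded units, with each range running from −1 to +1. The peak sits at about 0 for time, +0.2 for temperature and +0.2 for water ratio, so it is well inside the design and close to our five centre points. Drops of one or two percentage points at the limits imply squared-term coefficients of roughly −1 to −2. With scatter of about 0.2 points, their standard errors are around 0.1 or less, so we can resolve the curvature easily.

We should ask whether a quadratic through three levels could misrepresent the surface. It could if there were a narrow spike, a cliff or strong asymmetry between the levels. Here we have one smooth, broad peak, which is just where a quadratic works well. Taking a coefficient of −1.5, the centre lies only about 1.5 × (0.04 + 0.04), or 0.12 points, below the maximum. Our prediction is therefore anchored by repeated measurements at almost the best yield. Mild asymmetry might shift the fitted optimum by a degree or so, but it would cost only around a tenth of a point. Precise replicates might even reveal a slight lack of fit without making that error practically important.

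Her analysis should show a highly significant model with a high R², three clearly negative squared terms and an interior maximum. We expect modest positive linear terms for temperature and water ratio, and a linear time term near zero, which simply means that she centred time on its optimum. Any interactions depend on the tilt of the peak, which we have not been given. The predicted optimum should be close to 7 h, 62 °C and 21 mL/g, at about 14% crude polysaccharide, and confirmation extractions there should agree within a few tenths of a point.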